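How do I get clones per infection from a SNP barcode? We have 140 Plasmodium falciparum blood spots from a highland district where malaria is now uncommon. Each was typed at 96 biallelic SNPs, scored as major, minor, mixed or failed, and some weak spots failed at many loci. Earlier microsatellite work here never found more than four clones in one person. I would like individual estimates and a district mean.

Each blood-stage clone is haploid, so mixed calls arise when clones in one person carry different alleles. THE REAL McCOIL's categorical method uses these calls to fit clone numbers and allele frequencies together.

The setting to think about is its upper bound, maxCOI. You might leave it at 20, trusting homozygous samples to rule out high values. At low transmission, however, a single-clone sample with no mixed calls can land near that bound, particularly if it has many failed or minor-allele calls. Most samples come out right, but a few such errors inflate the mean.

Set maxCOI to 4, as your microsatellites support, and keep the starting value, M0, within it. Tabulate each sample's failed, mixed and homozygous minor-allele fractions, and distrust high estimates with few mixed calls. Then rerun with other caps and starting values, comparing individuals. Jumps in homozygous samples are artifacts. If samples at the cap have enough mixed calls to support more clones, raise it.

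This advice rests on simulations with known maxima, so those reruns matter.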